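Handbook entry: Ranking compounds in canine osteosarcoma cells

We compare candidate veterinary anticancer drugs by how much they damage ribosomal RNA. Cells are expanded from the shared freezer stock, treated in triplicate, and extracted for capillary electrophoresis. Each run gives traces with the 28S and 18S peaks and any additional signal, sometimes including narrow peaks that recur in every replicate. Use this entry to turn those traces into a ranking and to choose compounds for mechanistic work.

Extra signal appears as rRNA breaks into shorter pieces. In clean cells given chemotherapy, these typically spread diffusely between 28S and 18S and below 18S. Mycoplasma infection can replace that spread with a few sharp peaks and may exaggerate the damage by an uncertain amount. Favouring the neatest traces could therefore send us after an effect of infection. Evidence across cell types is thin, so check our line directly.

1. **Run Mycoplasma PCR on the cultures used, before interpreting sharp peaks.** This step matters most. Triplicates share their stock's infection, and infected cells can yield intact RNA when untreated. Meanwhile, record the peaks as possible contamination.

2. **If positive, repeat with clean cells, or cure and retest first.** A change to diffuse fragments implicates infection. Study specific cleavage only if peaks survive in clean cells, where apoptosis or antiviral responses could explain them.

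3. **Extract untreated controls alongside a dose and time series.** For doxorubicin, start at 1–10 µM for 24–72 hours. Intact controls and smearing that grows with exposure argue against handling damage.

4. **Calculate the RNA disruption index.** Divide total abnormal area by the combined 28S and 18S areas, then normalize to matched controls. Fix the boundaries and include diffuse signal, since it can be the real response. Published values use a proprietary algorithm and may differ.

5. **Choose doses leaving more than about 5 ng/µL RNA.** List samples too degraded to score, because omitting them understates the effect.

6. **Probe northern blots for both ends of 28S.** Bacterial rRNAs near 1.5 and 2.9 kilobases can mimic fragments. Canine origin still does not exclude an effect of infection.

7. **Confirm death independently.** Look for counts below pretreatment numbers, failed drug-free regrowth, and increased sub-G1 DNA. Taxanes can kill with modest disruption, so a low score does not establish survival.

Report disruption in clean cultures as associated with cell death, without naming a nuclease or pathway.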